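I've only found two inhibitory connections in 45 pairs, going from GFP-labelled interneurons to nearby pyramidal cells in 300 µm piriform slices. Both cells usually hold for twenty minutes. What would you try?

I'd first make sure you can see small IPSCs, since a standard gluconate internal leaves almost no chloride driving force near rest. Two in 45 is low for nearby basket cells, but plausible for mixed or dendrite-targeting interneurons. In order, I would try these:

1. Increase the driving force. Use about 130 mM CsCl in the pyramidal cell at −70 mV with 10 µM NBQX, or caesium gluconate at 0 mV. Keep potassium gluconate in the interneuron.

2. Preserve the axon. Choose cells at least 50 µm deep and within 50 to 100 µm of each other. Include 0.2% biocytin, and if axons are cut, change the slicing angle or try 350 to 400 µm.

3. Target fast-spiking multipolar cells in layers 2 and 3. Layer 1 interneurons contact distal dendrites, giving small, filtered responses.

4. Average 30 to 50 sweeps, ten seconds apart, using five spikes at 20 Hz to reveal weak or facilitating synapses. Keep series resistance below 20 MΩ.

The quickest check is spontaneous IPSCs. If they're scarce, suspect your recording conditions, and if they're plentiful, suspect cut axons or cell choice. Keep each good interneuron and test two or three pyramidal cells against it.

If the yield stays low, express channelrhodopsin using a PV-Cre or SST-Cre line, though wide-field stimulation sacrifices unitary measurements.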